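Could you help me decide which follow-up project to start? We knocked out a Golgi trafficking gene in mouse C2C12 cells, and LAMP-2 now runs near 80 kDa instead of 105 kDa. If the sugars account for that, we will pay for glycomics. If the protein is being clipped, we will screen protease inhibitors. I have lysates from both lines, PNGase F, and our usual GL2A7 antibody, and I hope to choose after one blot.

Get another LAMP-2 antibody before running that blot. Your decision rests on whether the bands converge after digestion, and GL2A7 will probably give you two empty lanes because PNGase F can abolish its signal. You would have no sizes to compare.

1. Obtain an antibody with demonstrated binding to deglycosylated mouse LAMP-2. Look first at cytoplasmic tail antibodies, check isoform coverage, and confirm that yours sees both undigested bands, since clipping could remove the tail.
2. Divide each lysate into a digest and a mock reaction, matching denaturation and incubation.
3. Estimate the product at 0.11 kDa per mature residue, plus an allowance for O-glycans. That puts it around 40-50 kDa.
4. Verify digestion by probing the same reactions for LAMP-1 with C54H11.
5. Try GL2A7 on duplicate lanes. Its signal loss is not a consistent finding across labs, so see whether it happens in yours.

If the two LAMP-2 bands converge, they differed in N-glycosylation, and glycomics is justified. If a gap persists after complete digestion, consider both cleavage and altered O-glycans before committing to the inhibitor screen.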